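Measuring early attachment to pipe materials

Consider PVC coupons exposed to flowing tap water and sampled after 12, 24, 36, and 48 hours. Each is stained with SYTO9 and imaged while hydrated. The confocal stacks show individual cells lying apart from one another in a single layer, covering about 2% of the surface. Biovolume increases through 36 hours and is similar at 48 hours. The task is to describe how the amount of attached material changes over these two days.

Biovolume can conceal growth when cells form clusters whose outsides stain while their interiors stay dark, even at low coverage. Here the cells lie separately in one layer, so each is exposed to the dye and there is no cluster interior to miss. Ordinary voxel counting is appropriate.

Apply a consistent threshold, multiply foreground voxels by voxel volume, and divide by imaged area. Plot the means with the variation among coupons. The result can be read directly: attached biovolume rose for 36 hours and changed little over the next twelve.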